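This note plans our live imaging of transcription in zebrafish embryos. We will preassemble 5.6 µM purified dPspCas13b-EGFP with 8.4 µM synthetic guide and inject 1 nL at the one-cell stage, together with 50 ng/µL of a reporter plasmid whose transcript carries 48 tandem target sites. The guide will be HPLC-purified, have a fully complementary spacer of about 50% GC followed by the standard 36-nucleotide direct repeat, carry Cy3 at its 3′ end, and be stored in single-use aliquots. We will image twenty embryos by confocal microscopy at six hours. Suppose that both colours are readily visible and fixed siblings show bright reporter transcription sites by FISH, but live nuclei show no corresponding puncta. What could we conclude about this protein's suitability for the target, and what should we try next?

Would I conclude that the protein is unsuitable? Not yet. FISH would show that the target is transcribed, but two visible colours would show only that two fluorophores are present, with no assurance of an intact, loaded complex.

Could the target be too faint or inaccessible? Bright FISH sites and 48 repeats argue against scarcity, and the spacer has no mismatch or extreme composition. Folding could still hide the sites in living cells, so I cannot wholly exclude that.

Did I supply too little guide, or a poor preparation? The ratio is 8.4/5.6 = 1.5 guides per protein, and purification and single-use aliquots make a bad stock unlikely. Nuclear exclusion or overwhelming diffuse EGFP should be apparent in the images already collected.

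Is the dye harmless where I have put it? I cannot assume so. In Cas13b guides the direct repeat lies at the 3′ end, so Cy3 sits on the very handle that the protein grips. A bulky, hydrophobic dye there could disturb loading or the geometry of the complex. Because every guide carries it, excess guide would not help. HEPN inactivation also need not abolish guide processing, so the dye might be trimmed off and report nothing about the complex.

Would the guide last six hours? Possibly not. Protein binding offers some shelter, and a 3′ dye may hinder exonucleases, but the RNA has no other stated protection. Cy3 would keep fluorescing after degradation, and poor loading would make that degradation more likely.

What will I do, then? I will keep the protein, spacer, reporter and doses, and repeat the injection with a dye-free guide beside the Cy3 version, since EGFP already supplies the readout. As precautions, I will include a dye-free guide with terminal 2′-O-methyl phosphorothioate protection to test stability, and a non-targeting guide to distinguish real sites from aggregates.

What do I expect? I think puncta are more likely than not to appear with at least one dye-free guide, though I am unsure whether dye interference or decay matters more. Until then, I would record only that this particular preparation failed.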